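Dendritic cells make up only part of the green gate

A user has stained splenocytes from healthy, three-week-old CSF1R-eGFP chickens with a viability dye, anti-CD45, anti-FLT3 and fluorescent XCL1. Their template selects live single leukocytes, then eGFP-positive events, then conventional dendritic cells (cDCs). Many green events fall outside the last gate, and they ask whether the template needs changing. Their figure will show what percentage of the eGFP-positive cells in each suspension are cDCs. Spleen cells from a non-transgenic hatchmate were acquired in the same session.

The template suits this measurement and can stay as it is.

Selecting eGFP first is a fault when the aim is to count or collect all cDCs. Something like a fifth of splenic cDCs are reporter-negative or low, even though their surface CSF1R matches the rest. A total therefore has to come from FLT3 and XCR1 gating without any eGFP requirement.

This figure, however, describes the make-up of the eGFP-positive population. Reporter-negative cells belong in neither its numerator nor its denominator, so excluding them loses nothing. Green events outside the cDC gate are expected, because macrophages also express the reporter.

Complete the analysis as follows.

1. Draw a generous leukocyte scatter gate and select singlets.
2. Exclude cells that took up the viability dye, since dead cells bind XCL1 even without its receptor, XCR1.
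3. Retain the CD45-positive events.
4. Set the eGFP boundary with the non-transgenic hatchmate and keep everything above it. Include dim positives, because reporter-positive cDCs are fainter than FLT3-negative macrophages.
5. Display FLT3 against XCL1 binding for these cells. Position the XCR1 boundary using a fluorescence-minus-one control and the FLT3 boundary along the lower edge of the distinct bright cluster.
6. Count the FLT3-high XCR1-positive events. Leave out weaker FLT3 staining, which includes macrophage-like cells.
7. Confirm that nearly all FLT3-high cells bind XCL1. If further staining is possible, check that the gated cells are MHCII-high and lack MRC1L-B, CD3 and Bu-1.
8. For each bird, calculate 100 × (step 6 events ÷ step 4 events).

Label the axis "eGFP-positive cDCs as a percentage of live eGFP-positive leukocytes", so that nobody reads it as a total cDC measurement. Make no adjustment for reporter-negative cells. Revalidate the gates before using the template on another tissue or on infected birds.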